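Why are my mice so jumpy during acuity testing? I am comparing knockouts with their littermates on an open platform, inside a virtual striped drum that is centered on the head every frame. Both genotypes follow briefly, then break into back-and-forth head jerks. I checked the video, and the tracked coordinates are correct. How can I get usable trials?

Traces like these can arise when the display and mouse drive each other. A head movement shifts the drum, the stripes loom on one side, and the startled mouse moves again. Accurate, fast tracking can sustain that cycle.

Make the drum trail the head by centering it on the mean position over the past 0.7 seconds. Leave rotation and scored angles alone. That duration is no proven optimum, so watch live mice, compare head and drum logs, and lengthen it until the bouts disappear. Then keep it identical for both genotypes.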